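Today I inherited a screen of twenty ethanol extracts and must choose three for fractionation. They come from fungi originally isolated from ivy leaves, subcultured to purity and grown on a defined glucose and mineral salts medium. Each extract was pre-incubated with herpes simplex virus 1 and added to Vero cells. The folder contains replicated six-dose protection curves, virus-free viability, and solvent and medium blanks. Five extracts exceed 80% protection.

The main job is to rank those five by the lowest dose that protects strongly while leaving uninfected cells healthy. I'll confirm that protection rises with dose and stands clear of the blanks and replicate scatter.

I did pause over the word "leaves." Alcoholic extracts of green tissue usually contain pheophorbide A, and traces can account for all their protection against an enveloped virus, even with dark incubation. With such material I would quantify the pigment and favor extracts that beat the protection predicted from its pure curve. Labs disagree about its importance, so anyone in that position should check the curve in their own assay.

But pheophorbide A comes from chlorophyll. Fungi make none, these cultures were purified away from the leaf, and glucose and salts supply none. There is no contribution to subtract and no reason to order a standard.

I'll go ahead with the ordinary potency ranking, partition the best three between ethyl acetate and water, and retest both phases with viability controls alongside.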